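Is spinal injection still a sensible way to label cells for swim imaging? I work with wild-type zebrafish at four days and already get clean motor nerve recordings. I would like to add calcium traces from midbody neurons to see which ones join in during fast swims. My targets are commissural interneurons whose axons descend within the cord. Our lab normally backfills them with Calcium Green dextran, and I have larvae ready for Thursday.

A hasty switch to an injection-free preparation would give you traces from the wrong cells. Cutting into tissue is an avoidable risk when you want motor neurons, because those load when skinned, intact muscle sits in AM dye for an hour, apparently through their peripheral axons. Your cells keep their axons inside the cord, so they have no such route. Go ahead with your backfill. Under anesthesia, inject the dextran into the cord several segments caudal to your imaging site, allow overnight recovery, confirm normal swimming, and identify the filled cells by morphology.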